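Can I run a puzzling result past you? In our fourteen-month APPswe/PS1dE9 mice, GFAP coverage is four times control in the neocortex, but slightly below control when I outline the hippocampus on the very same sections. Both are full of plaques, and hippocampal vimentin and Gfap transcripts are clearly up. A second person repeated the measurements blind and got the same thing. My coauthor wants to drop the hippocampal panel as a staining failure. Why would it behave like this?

Most likely the measurement is hiding real hippocampal gliosis. Healthy cortex has little detectable GFAP, so reactive cells add lots of area, whereas hippocampal astrocytes are already positive. They can form GFAP-rich clusters near plaques while those farther away lose GFAP, pulling total coverage below control even as transcripts rise. That pattern isn't universal, so I'd check these in order:

1. The threshold may adapt to each image or outline. Bright plaque-associated astrocytes then raise the cutoff and fine processes disappear, an error a blinded colleague would reproduce. Compare cutoffs and overlays between genotypes, then rerun identically acquired images with one fixed hippocampal threshold.
2. Background correction may be removing signal. Dense GFAP leaves little true background, so rolling-ball or local subtraction takes more from the transgenics. Rerun without it, or use a value from no-primary controls.
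3. If the masks look faithful, size-filter them with ImageJ's Analyze Particles, starting at a 1400 µm² minimum for 40 µm sections at 10×. Confirm this keeps clusters and drops isolated cells before comparing genotypes. Higher clustered coverage with a flat or lower total suggests focal gliosis. Costain amyloid and measure GFAP by distance from plaques, excluding the cores, which leave holes.

The quickest test is mean GFAP intensity across the raw, unsaturated hippocampal images, without thresholding. If it's raised, coverage is missing the response. If it's ambiguous, or you used DAB, a hippocampal GFAP western is a good fallback, though both can average away focal changes.

I'd keep the panel alongside the transcript data, showing total and clustered coverage by subregion, since subregions can disagree too. Staining failure is hard to argue when cortex worked on the same sections.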